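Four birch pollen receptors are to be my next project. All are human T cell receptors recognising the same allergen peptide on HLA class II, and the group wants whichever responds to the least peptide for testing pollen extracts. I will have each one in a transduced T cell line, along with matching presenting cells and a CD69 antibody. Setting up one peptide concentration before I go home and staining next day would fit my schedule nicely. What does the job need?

I should titrate the peptide and read CD69 at about 4 hours, with anti-CD3 wells stimulated for the same time. My convenient schedule could hide the best receptor. With MR1-reactive receptors in a transduced line, a roughly tenfold gap in early sensitivity can vanish from CD69 after a night at one dose. That is not established for peptide–HLA recognition, so I will assume that an overnight tie leaves my ranking open.

Four hours is only a starting value for my system. I will prepare duplicate plates with tenfold peptide dilutions in triplicate, harvesting one at 4 hours and the other at 20. Both get their own anti-CD3 wells, since similar responses there exclude a general signalling defect. I will gate out the presenting cells and plot mean CD69 fluorescence against dose. Should neither time separate the curves, I will sample earlier before declaring a tie.

Using a time and subsaturating doses that separate the lines, I will give the group the receptor that reaches a common CD69 level with the least peptide.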